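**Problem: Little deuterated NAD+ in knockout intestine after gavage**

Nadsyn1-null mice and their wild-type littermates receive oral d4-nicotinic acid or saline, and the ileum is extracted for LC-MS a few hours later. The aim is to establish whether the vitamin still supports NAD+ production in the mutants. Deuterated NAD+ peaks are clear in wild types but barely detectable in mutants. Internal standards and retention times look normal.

**Possible cause:** Synthesis may be continuing with a different ring. BST1 can exchange the deuterated base of nicotinic acid riboside (NAR) for endogenous nicotinamide. This yields unlabeled nicotinamide riboside (NR), which needs no synthetase to reach NAD+. Missing label therefore cannot establish a failed response.

**Action:** Reintegrate every NAD+ isotopologue from M+0 to M+4, correct for natural abundance, and express each in pmol/mg tissue. Within each genotype, subtract the saline mean from the dosed mean for total, unlabeled and labeled NAD+, reporting confidence intervals. The change in total tells you whether the pool grew. Then measure NAR, NR and nicotinamide isotopologues in those extracts to assign a route.

| Pattern of increase | Interpretation |
|---|---|
| Mostly M+3 | The ring was retained, losing one deuterium through redox cycling. |
| Mostly M+0, with more labeled NAR and unlabeled NR | Base exchange is supported. |
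| Mostly M+0, with unchanged ribosides | The route is unresolved, and consumption may have fallen. |

**Caution:** Evidence in animals is sparse and may not extend to other organs or dietary doses. Attributing the rise to BST1 requires showing that it disappears in double knockouts.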